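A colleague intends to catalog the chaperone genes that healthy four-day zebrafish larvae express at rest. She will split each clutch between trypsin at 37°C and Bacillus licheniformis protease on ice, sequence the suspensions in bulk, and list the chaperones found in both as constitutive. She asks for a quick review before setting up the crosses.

Homogenize part of each clutch immediately, and compare both suspensions with it. Overlap alone cannot establish resting expression. Warm digestion triggers stress genes, and larvae on ice still transcribe heat shock genes, in all likelihood a reaction to being dissociated. The cold protocol also brings its own gene set.

To see what handling adds, she can include 4-thiouridine, which tags new RNA, during digestion, alongside unlabeled digests and intact larvae labeled equally long. Genes labeled beyond the intact rate are suspect.

She should list a chaperone as constitutive only when the homogenates support it.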